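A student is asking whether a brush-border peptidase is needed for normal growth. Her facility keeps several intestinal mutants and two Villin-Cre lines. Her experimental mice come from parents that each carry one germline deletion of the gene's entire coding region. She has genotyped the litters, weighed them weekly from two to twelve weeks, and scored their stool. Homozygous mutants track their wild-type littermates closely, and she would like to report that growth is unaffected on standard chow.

**1. When can a healthy intestinal knockout be misleading?**

It can mislead when Cre misses some crypts, because the remaining normal tissue probably supports the animal. For Lsd1, the patchy constitutive Robine Villin-Cre gives outwardly healthy mice, while the fully deleting JAX 021504 gives diarrhea and slow growth. Laboratories do not all agree, so anyone using such a driver should stain for the target and confirm that almost no crypts retain it before breeding a cohort.

**2. Could that explain these growth curves?**

No. Each homozygote inherited a deleted copy from both parents, so every cell has lacked the gene since fertilization. No recombination had to occur in the gut, and no crypt could escape it. The facility's Cre lines have no bearing on her result.

**3. How should she finish the analysis?**

She should compare weights by genotype, accounting for sex, litter and repeated measurements, and give the difference with its confidence interval. She can then report no detectable growth defect on this diet through twelve weeks.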